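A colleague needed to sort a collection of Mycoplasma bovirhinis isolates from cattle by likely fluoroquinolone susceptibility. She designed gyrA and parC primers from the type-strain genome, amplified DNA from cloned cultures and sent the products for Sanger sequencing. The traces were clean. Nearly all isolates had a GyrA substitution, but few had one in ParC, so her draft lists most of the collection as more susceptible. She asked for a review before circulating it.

The parC primers came from the type strain alone. Field isolates of this species often carry a divergent homolog, parC′, whose protein is only about three-quarters identical to ParC. In Japan most carry it, usually alongside parC, and the important Ser80 substitution often occurs only there. Ordinary parC still amplifies and reads as wild type, so her clean traces could hide about half of the mutants. The draft should wait for the following work.

1. Search field-isolate genomes with ParC using tblastn and genetic code 4. Keep divergent hits and distinguish them from GyrA, expecting at least 95% identity within each ParC type. If parC′ does not appear, sequence the genome of an isolate with a high minimum inhibitory concentration (MIC) but wild-type or unamplifiable parC.

2. Design separate gyrA, parC and parC′ primer pairs for 450–550 bp products covering GyrA codons 70–90 and ParC codons 67–87, in Escherichia coli numbering. Put the 3′ ends on flanking differences between homologs, and confirm specificity by sequencing products from an isolate carrying both.

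3. Run all three reactions on every cloned isolate. One homolog may be absent if the controls work, but failure of both invalidates the test.

4. Predict low susceptibility when a GyrA Ser83 substitution accompanies a Ser80 substitution in either homolog. GyrA changes alone are too common to discriminate. Predict higher susceptibility only if every ParC homolog present is wild type, and measure MICs for other combinations.

5. Check a subset against enrofloxacin MICs, including isolates whose Ser80 change is only in ParC′ and isolates predicted susceptible. Expect slight overlap around 2–4 µg/mL on agar, and investigate unexplained high values for a missed copy.

Her report should say that the role of parC′ rests on association in one country, without functional testing. The calls predict MIC groups rather than cure, and clinical breakpoints are not established.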